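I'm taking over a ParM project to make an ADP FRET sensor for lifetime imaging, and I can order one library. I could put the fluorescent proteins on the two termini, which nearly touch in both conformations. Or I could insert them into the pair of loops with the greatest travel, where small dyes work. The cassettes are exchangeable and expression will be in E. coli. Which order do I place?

The argument for the loops treats each label as a weightless point. Real labels occupy space and interact with their surroundings, so they can change the thing they mark. I remember that mNeonGreen makes spots in worm neurons with no partner attached, probably by aggregating, and could make a diffuse protein seem clustered.

I have no particular reason to expect clumps here, but I would be splicing two whole domains into moving machinery. They would probably disturb folding or closure, leaving me much less signal than the structure promises. The dyes are too small to reassure me.

I'll order the terminal library. ParM's ends can give more hits than those loops despite their tiny displacement, probably because tethered fluorophores swivel and FRET is sensitive to orientation. The comparison is narrow, so I'll hold other exposed loops in reserve. I need five donors against five acceptors, covering native and circularly permuted versions, with no guessing at favourites. I'll screen all 25 at low and high ADP for opposite movements of the two peaks, accept either sign, and confirm a reversible change in donor lifetime.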